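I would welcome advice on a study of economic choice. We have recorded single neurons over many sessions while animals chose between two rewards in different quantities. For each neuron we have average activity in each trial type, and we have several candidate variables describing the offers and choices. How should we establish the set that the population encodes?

The usual approach clusters the responses and keeps whichever variable set maximises adjusted mutual information (AMI) with those clusters, but it tends to stop short. Related variables probably collapse into shared clusters, especially when preferences differ between sessions, and the chance adjustment can make a real addition lower the score.

Use AMI to rank sets of equal size. Within pools of comparable sessions, centre and normalise responses and candidates, adding sign-reversed responses if encoding runs both ways. Apply spherical k-means with various cluster counts. For each candidate set, assign every response to its closest signed variable by cosine similarity, then compute AMI between assignments and clusters. Keep each size's winner and jackknife for stability.

Choose among sizes using prior evidence or regression, where each added variable should explain at least 5% more of the responses. Present the AMI peak as conservative. How far it falls short is poorly established, so run the pipeline on realistic simulations with known variables. Include category-free simulations too, since matching assumes that distinct groups exist.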